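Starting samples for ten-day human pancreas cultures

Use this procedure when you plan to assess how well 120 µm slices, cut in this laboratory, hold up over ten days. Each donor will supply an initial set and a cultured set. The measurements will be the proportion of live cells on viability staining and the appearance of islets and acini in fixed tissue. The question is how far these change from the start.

Insulin secretion baselines need a 24-hour rest, because the low stimulation index of fresh slices flatters later cultures. This procedure measures viability and structure, so sample immediately.

1. Allocate neighboring slices to the two sets, so that they contain similar tissue.
2. Stain the initial viability slices on cutting day, since waiting would lose the starting state.
3. Fix the initial histology slices that day too, to capture their original architecture.
4. On day ten, repeat with identical settings for comparability, and score against the same donor's cutting-day samples.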